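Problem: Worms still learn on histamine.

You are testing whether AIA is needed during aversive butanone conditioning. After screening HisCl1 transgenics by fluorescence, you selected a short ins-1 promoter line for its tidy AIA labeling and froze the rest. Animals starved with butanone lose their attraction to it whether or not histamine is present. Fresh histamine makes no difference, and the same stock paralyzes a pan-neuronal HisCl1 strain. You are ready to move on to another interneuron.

Crossing AIA off now could discard a real part of the learning circuit. Restricted acute silencing can miss its role, probably because unsilenced neurons compensate, though incomplete inhibition has not been excluded.

Thaw or build gcy-28d::HisCl1::SL2::GFP lines. Their patterns vary widely, so score each and choose one that consistently labels AIA together with other cells, such as AVF and ASI. Do not select against that extra expression.

Repeat the 90-minute conditioning with all four combinations of 0 or 1 mM butanone and 0 or 10 mM histamine. Wash three times and assay without histamine. Look for an odor-by-histamine interaction, with normal drug-free learning and normal attraction after histamine alone.

Once you have a defect, remove the channel from AIA in that same line. Coinject sense and antisense HisCl1 constructs at matched concentrations under the long ins-1 promoter. If the worms learn on histamine again, AIA is implicated, although its partners remain unknown. Check for spreading by directing equivalent constructs against GFP, and inspect ASI closely, since it is dim and may also be affected.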